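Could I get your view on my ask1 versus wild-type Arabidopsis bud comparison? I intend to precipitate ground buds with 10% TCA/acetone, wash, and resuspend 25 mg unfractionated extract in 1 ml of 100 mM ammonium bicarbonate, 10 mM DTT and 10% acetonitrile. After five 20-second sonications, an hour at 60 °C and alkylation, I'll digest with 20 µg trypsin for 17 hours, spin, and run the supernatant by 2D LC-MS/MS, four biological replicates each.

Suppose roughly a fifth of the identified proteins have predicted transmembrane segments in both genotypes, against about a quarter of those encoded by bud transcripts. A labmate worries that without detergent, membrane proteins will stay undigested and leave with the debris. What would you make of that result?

For detergent-free digestion to be a serious problem, trypsin would have to miss membrane proteins almost entirely. But you spin only after digesting, so it has 17 hours with the whole sonicated suspension, from which acetone has stripped much of the lipid. Exposed loops and domains can release soluble peptides while the hydrophobic segments stay in the pellet, and a few peptides suffice for identification. A fifth against a quarter is roughly 80% of the expected share, a modest shortfall that low abundance and few tryptic sites could explain, and both genotypes share it. I'd conclude that membrane proteins are reasonably well represented, and go ahead with the comparison as planned.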